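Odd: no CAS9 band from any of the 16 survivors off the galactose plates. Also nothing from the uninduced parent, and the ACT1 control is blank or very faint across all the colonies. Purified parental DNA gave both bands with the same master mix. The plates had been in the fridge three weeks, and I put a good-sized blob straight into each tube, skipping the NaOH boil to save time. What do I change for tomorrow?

Your colony preps are almost certainly the problem: too many old, unlysed cells release little DNA and inhibit PCR. Since ACT1 failed too, the blanks say nothing about CAS9 yet.

- Patch the survivors and parent onto YPD today.
- Tomorrow, suspend a pinhead of cells in 20 µL of 20 mM NaOH, heat at 95°C for 10 minutes and spin.
- Use 1 µL of supernatant per 25 µL reaction and run 35 cycles, alongside purified DNA and water controls.

Try the parent and a few survivors first, and spike one extra lysate reaction with purified DNA. If that fails, dilute the lysates tenfold. If only the spiked lysate works, switch to a lithium acetate/SDS extraction with ethanol precipitation. Only score CAS9 as missing when that sample gives ACT1 and the parent gives both bands.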